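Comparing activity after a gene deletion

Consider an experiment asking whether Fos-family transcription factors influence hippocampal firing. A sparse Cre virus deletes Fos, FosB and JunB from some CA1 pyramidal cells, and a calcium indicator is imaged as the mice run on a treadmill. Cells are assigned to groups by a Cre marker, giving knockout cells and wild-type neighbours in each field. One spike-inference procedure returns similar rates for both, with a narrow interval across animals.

Such a comparison requires both groups to give about the same fluorescence per spike. That requirement is in doubt when CA1 cells are sorted by a Fos activity reporter, because induced cells show smaller spike-evoked transients in slices. In that design, equal inferred rates may mask higher firing in Fos-high cells.

Here the cells are sorted by genotype. Cells lacking Fos, FosB and JunB have a calcium signal per spike similar to that of wild-type cells, so the ordinary analysis is appropriate and no correction is called for.

Apply the same cell selection, background subtraction and inference settings to both groups. Calculate the knockout-to-wild-type rate ratio within each mouse, then summarise it across mice with a confidence interval. Present transient rate, amplitude, duration and integral alongside it, as for any imaging comparison. The result can be read at face value: deletion produced no detectable change in inferred firing during running, and the interval shows how large a change remains compatible with the data.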